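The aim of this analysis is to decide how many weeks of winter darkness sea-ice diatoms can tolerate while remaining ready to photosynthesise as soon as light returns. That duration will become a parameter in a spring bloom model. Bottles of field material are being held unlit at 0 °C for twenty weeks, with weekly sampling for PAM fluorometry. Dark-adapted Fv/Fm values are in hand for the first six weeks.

Base the duration on rapid light curves, added at every remaining sampling. Long-darkened algae can retain an Fv/Fm near 0.5 without measurable electron transport, so the ratio could inflate the parameter. We will raise irradiance E in 20-second steps to a level that saturates fresh diatoms, calculating relative transport as 0.5 × E × (Fm′ − F)/Fm′. Only dates with measurable transport will count as active. For the first six weeks, we will report only whether variable fluorescence persisted, since sustained electron flow was not tested.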